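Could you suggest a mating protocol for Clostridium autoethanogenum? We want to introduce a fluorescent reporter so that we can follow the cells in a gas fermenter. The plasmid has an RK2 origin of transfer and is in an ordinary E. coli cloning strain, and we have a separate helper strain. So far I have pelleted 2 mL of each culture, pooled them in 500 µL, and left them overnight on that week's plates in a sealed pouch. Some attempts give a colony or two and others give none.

The usual practice is to use fresh agar and keep it moist, but that can leave cells floating in a film when they need to stay in contact. In the close relative C. ljungdahlii, wetter matings give fewer transconjugants, probably because dry agar absorbs the liquid and packs the cells together. Success there is only around two per million recipients, so your small pellets are a second handicap.

Begin with the plates, which are the main change. Make rich 1.5% agar without antibiotics, and dry it inverted and unsealed for one to two days at 37 °C, or let it age for two weeks. A quick surface drying is unlikely to do. Ensure that the plates are anaerobic before mating.

For each mating, collect about 40 mL of Clostridium at OD600 0.2–0.3, along with 40 mL of donor and 10 mL of helper at 0.2–0.5. Give the E. coli a final wash in anaerobic medium and take them up together in about 100 µL. Suspend the clostridial pellet in the liquid left in its tube, then mix everything, keeping close to 100 µL overall.

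Spread this and leave it anaerobically at 37 °C for 12–20 hours. Skip the pouch, because you want the mixture to dry fully. Afterwards, scrape it into 2–3 mL of medium and set the cells in selective medium containing 1.5% low-melting agarose at about 37 °C. Look for colonies after three to seven days, and verify the plasmid by returning it to E. coli and digesting it.

This advice rests on limited evidence from another species, so measure the benefit in yours. Split one mixture across fresh and dried agar at two volumes, in triplicate with equal cell numbers, and adopt whichever gives most transconjugants per recipient. The culture amounts are starting points. If every condition is poor, examine the replicon, and then donor methylation, which matters in some clostridia.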